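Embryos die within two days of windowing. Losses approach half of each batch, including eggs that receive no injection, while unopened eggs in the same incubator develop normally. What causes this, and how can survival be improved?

The windowing itself is killing them, most likely through drying, since the unopened eggs largely clear your incubator and egg supply, and the uninjected ones clear the injection. Keep the window to about 1 to 1.5 cm and seal it with stretchy clear tape pressed onto dry shell, leaving no creases. Hold humidity at around 60 to 70 percent, checked with a separate hygrometer, and keep eggs away from the fan. Conditions that suit an intact egg can dry out a leaky one. Make sure turning is off, too.

Next comes mechanical damage. Incubate eggs on their sides and mark the top, where the embryo will sit. Before cutting, withdraw 2 to 3 ml of albumen through the blunt end with an 18 gauge needle angled down and away from the yolk, so the embryo drops clear. Seal that hole, and tape the shell before cutting to catch fragments. Work on a few eggs at a time, returning them to 37.5 to 38°C within about ten minutes.

Contamination is the third candidate. Wipe shells with 70 percent ethanol and let them dry, clean instruments between eggs, and add a few drops of warm sterile Ringer's with penicillin and streptomycin (100 units and 100 µg per ml) before sealing.

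Opening the dead eggs is the quickest way to distinguish these. A sunken, tacky embryo or one stuck to the shell suggests drying, leaked yolk or bleeding suggests injury, and cloudy or smelly contents suggest infection. Next time, compare ten eggs each left unopened, with albumen removed only, and fully windowed, weighing them after sealing and daily to reveal leaks. Aim for at least 80 to 90 percent survival at two days.

If losses persist, window at E2.5 to E3 if the experiment allows, because younger embryos are more sensitive. If you must go earlier, refill the air space with saline or thin albumen before sealing.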